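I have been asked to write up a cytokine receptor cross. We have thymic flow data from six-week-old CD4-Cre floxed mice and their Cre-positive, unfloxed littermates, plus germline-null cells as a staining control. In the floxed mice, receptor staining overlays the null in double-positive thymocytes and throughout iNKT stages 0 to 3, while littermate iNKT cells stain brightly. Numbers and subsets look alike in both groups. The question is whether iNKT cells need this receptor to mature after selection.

When would normal counts mislead me? They would if the driver acted late or missed many cells, or if protein made before excision lasted through the step that needs it. That happens with PLZF-Cre and Il2rb, where cells mature with CD122 still on their surface.

Here, though, the receptor is already at null level in the double-positive precursors and stays there at every stage. The bright littermate staining shows that the antibody works, and no positive population emerges among mature cells. The protein is gone before the period I am asking about, so I can do the ordinary comparison.

First, I will gate live, single, TCRβ-positive cells that bind loaded CD1d tetramer, using identical gates for both genotypes.

Second, I will assign stages with CD24, CD44 and NK1.1, and identify NKT1, NKT2 and NKT17 cells with PLZF, T-bet and RORγt.

Third, I will multiply each population's fraction of live thymocytes by the live cell count for that thymus. I want absolute numbers beside the percentages, since a change in one subset shifts the shares of the others.

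Fourth, I will compare genotypes with the mouse as the unit, allowing for sex and litter. Each result gets a knockout-to-control ratio and a confidence interval, so readers can see how large a defect we can exclude. Stage 0 will be the noisiest because those cells are so rare.

Fifth, I will report total cellularity and the conventional thymocyte populations alongside.

If the intervals are reasonably tight around one, I will write that the receptor is dispensable for thymic iNKT maturation after selection under steady-state conditions. That claim needs no further cross, and I can start on the figure today.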